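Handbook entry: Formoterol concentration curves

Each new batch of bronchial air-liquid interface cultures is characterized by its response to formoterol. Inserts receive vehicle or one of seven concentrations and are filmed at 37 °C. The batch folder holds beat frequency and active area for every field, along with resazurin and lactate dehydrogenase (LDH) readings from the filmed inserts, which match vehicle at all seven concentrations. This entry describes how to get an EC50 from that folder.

1. Read the health results first. When a treatment kills tissue, videos can still show substantial active area and a believable frequency, because both come from the same pixel fluctuations. Destroyed inserts must then be left out of both fits. Here, resazurin and LDH match vehicle throughout, so the standard analysis applies to every concentration.
2. Accept frequency from fields with active area above the noise floor and visible beating. Mark the others as not quantifiable, since software can assign a frequency to noise.
3. Retain all active area values. In living tissue, a low value is real information about the cilia.
4. Average fields within each insert, because fields from one insert are not independent replicates.
5. Subtract the mean frequency of vehicle inserts from the same donor and run, since baselines vary.
6. Fit a four-parameter logistic curve against log concentration, and report the EC50 with its confidence interval. Check that the response levels off, because the estimate is poorly constrained without a plateau.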